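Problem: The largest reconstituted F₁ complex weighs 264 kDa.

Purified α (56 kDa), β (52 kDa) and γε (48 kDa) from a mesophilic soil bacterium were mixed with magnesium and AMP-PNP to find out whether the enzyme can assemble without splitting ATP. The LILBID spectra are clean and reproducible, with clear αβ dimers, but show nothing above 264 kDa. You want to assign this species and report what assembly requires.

Such spectra arise because αβ pairs join γε in stages, and incorporating the third pair appears especially sensitive to small changes at the nucleotide site. AMP-PNP can give nothing beyond α₂β₂γε in an enzyme that forms full rings with ADP or ATPγS. Your mass fits α₂β₂γε, but it does not show that assembly needs hydrolysis.

1. Repeat the assembly in parallel with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. This comparison matters most. Mix α, β and γε at 3:3:1 with 2 mM each of nucleotide and MgCl₂, and incubate for one hour at 4 °C.

2. Calculate M(n) = M(γε) + n[M(α) + M(β)], including tags. Here, one, two and three pairs give 156, 264 and 372 kDa. Mark M/z for charges one to five, both with and without ε, which detaches easily.

3. Keep nucleotide and magnesium in the ammonium acetate buffer, and desorb gently. Diluting them sharpens peaks but breaks up the complexes.

4. Assign the largest complex in each condition. A missing 372 kDa species is meaningful only if the ATP sample shows it under identical settings. If ADP also gives it, hydrolysis is unnecessary.

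5. Look for absent species by size-exclusion chromatography, since weak complexes can survive a column yet nearly vanish from spectra. You can also add δ, which appears to bind only complete rings.

6. Compare ATPase activity with cell-assembled F₁. Even with the correct stoichiometry, activity may be a hundredfold lower or worse, although incomplete assembly makes the comparison approximate.

The evidence for this AMP-PNP effect is narrow and results from other laboratories are mixed, so let your own five samples decide. The spectra cannot distinguish failed closure from a very fragile ring. Do not extend the effect to already assembled F₁ or to thermophilic enzymes that form α₃β₃ without nucleotide.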